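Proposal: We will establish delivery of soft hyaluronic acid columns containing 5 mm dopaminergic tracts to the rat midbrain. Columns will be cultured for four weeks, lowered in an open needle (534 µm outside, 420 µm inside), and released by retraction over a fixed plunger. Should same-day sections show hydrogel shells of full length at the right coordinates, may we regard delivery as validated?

Review: You would be judging the contents by their packaging, after exposing both to an end-on load. Whatever an open cylinder is pressed through can intrude into it, and the weakest component inside deforms first. Here, brain can enter the bore, narrow as it is, and compact the cells and axons within a shell that still looks normal. You could pass a method that ruins grafts before releasing them.

Please add a close-fitting polymer sheath, heat-sealed at the tip, with the seal trimmed to 0.5 mm and given three axial cuts. Test it in gel. Lower the loaded needle inside it, fix the needle, and tear the seal by pulling the sheath upward before retracting over the stationary plunger. Then compare cleared, immunolabelled 2 mm slabs with preimplantation images, requiring distinct cell body and axon zones and axons spanning the lumen.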